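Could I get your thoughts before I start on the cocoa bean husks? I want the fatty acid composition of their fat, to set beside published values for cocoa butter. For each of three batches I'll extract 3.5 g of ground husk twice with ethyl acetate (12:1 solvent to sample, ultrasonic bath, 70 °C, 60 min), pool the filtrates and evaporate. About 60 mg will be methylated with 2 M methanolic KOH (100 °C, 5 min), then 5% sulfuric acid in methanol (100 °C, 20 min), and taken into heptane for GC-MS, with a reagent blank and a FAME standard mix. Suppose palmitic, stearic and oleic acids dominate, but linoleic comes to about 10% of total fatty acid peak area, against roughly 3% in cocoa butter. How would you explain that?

The starting material matters first. Cocoa butter is the storage fat of the cotyledons, whereas the husk is mainly seed coat, with a little lipid of its own plus butter from adhering nib or migration during processing. Its own lipids need not resemble butter, and plant tissue lipids are commonly rich in linoleic acid.

At extraction, ethyl acetate could recover more polar lipid than the hexane or pressing behind published values. If those lipids were roughly 40 to 50% linoleic, they would have to supply about 15 to 20% of all the fatty acids to lift 3% to 10%. Ethyl acetate dissolves triglycerides readily but is a fairly poor solvent for phospholipids, so a smaller shift is more likely. Any extra linoleic acid recovered this way would still come from the husk. Heating and sonication could cause some oxidation, but that preferentially destroys linoleic acid and would narrow the gap.

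At methylation, the base converts glycerides, and the acid step esterifies free fatty acids and soaps, provided the acid is in excess over the KOH. Little should therefore be left behind, and the C16 and C18 esters all pass readily into heptane without appreciable evaporative loss.

At detection, MS peak areas are not exactly mass fractions, but response differences among these esters are typically tens of percent at most, far short of threefold. The standard mix allows correction, while spectra and the blank should expose a coeluting contaminant.

The likeliest explanation is a real difference between tissues: husk fat resembles cocoa butter in its main fatty acids but is richer in linoleic acid, consistent with butter mixed with more unsaturated seed coat lipids. It should be reported as the composition of ethyl acetate-extractable husk lipid. Running cocoa butter through the same procedure, and extracting one husk portion with hexane, would quantify the probably small contribution of the method.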